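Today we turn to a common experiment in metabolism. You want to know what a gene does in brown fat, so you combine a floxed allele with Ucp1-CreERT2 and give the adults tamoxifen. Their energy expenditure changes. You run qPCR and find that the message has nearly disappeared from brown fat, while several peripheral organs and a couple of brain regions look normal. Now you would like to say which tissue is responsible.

Ask yourselves who chose those organs. You did, because they seemed relevant to metabolism, and Cre has no obligation to follow your reasoning. This driver can recombine in a small fraction of cells in the choroid plexus, inside the brain's ventricles, while target mRNA in hypothalamus and striatum stays normal. You could double your list and never collect it. Grinding up the whole brain would merely bury those cells among their neighbors.

So let the animal show you where to sample. Begin by breeding your driver to a sensitive reporter such as Rosa26-tdTomato. Use the very same line, because constitutive Ucp1-Cre can behave differently. Keep the age, dosing and housing temperature of your real experiment. Add mice without Cre to show background fluorescence, and carriers without tamoxifen to show leakiness.

Next comes the part I most want you to remember. Look widely under the fluorescence stereomicroscope, including at organs you consider irrelevant. Then cut sections to identify the cells, and take care that the choroid plexus stays in the ventricles.

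Only now do you choose tissues for PCR. Dissect each red site separately and look for your own recombined allele, or probe sections for the deleted exon. Red cells are only candidates, since a reporter may recombine more readily than your gene.

If you use cold exposure, measure your transcript in white fat afterward too. It may be unchanged despite browning, because new Cre needs tamoxifen to act. Finally, ask whether losing the gene at any extra site could produce your phenotype. If so, confirm with another driver or a local deletion.

Keep this in proportion. The line is highly selective for brown fat, and the plexus evidence is sparse, with no physiological consequence established. But if you skip the survey, list the tissues you tested and name the choroid plexus as a reported site you did not examine.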